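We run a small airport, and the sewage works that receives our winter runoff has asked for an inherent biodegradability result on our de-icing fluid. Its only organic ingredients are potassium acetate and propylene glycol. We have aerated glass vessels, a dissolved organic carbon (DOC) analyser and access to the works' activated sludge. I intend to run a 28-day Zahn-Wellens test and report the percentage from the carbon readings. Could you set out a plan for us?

The standard approach treats lost DOC as degraded, and its weakness is that carbon stuck to sludge or glass is lost too. That matters for polymers and other sorbing chemicals, whose fragments can bind long after the three-hour check. They need oxygen uptake measured alongside DOC. Your fluid contains only acetate and propylene glycol, which are small, highly water-soluble substances that neither sorb appreciably nor break into sorbing fragments. The ordinary test is right for it.

1. Collect fresh sludge, wash it, and determine its dry solids content.
2. Measure the fluid's DOC and dose it into mineral medium at 100 mg carbon per litre. Add sludge at 300 mg solids per litre, and prepare about two litres per vessel in duplicate.
3. Set up sludge-only blanks and a reference vessel containing diethylene glycol at the same carbon concentration.
4. Stir and aerate with clean, humidified air at 20–25 °C, in darkness or diffuse light, for up to 28 days. Keep dissolved oxygen above 1 mg/L and adjust the pH to 6.5–8.0 as needed.
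5. Take filtered samples at the start, at three hours, frequently during the first week, and then at intervals, including the last two days. Replace evaporated water before each sampling.
6. Calculate percentage degradation as 100 × [1 − (test DOC − blank DOC at the sampling time)/(test DOC − blank DOC at three hours)]. Acetate can be consumed quickly, so if the three-hour value has already fallen, also report the result against the starting value.
7. Confirm that the reference reaches 70% removal within 14 days, and repeat with fresh sludge if it does not.

Send the works the curve, the final percentage and the control results. Removal of at least 70% supports inherent biodegradability for this fluid, and you do not need a respirometer to say so.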